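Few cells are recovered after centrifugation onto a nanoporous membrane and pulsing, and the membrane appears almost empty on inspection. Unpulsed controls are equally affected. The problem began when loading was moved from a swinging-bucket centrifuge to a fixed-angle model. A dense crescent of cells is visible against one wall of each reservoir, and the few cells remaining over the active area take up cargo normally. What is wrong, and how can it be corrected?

The fixed-angle rotor is sending the cells to the wall. In a swinging bucket, the device pivots until the force is perpendicular to the membrane, so cells land evenly. At a fixed angle, part of the force acts along the membrane and sweeps them into the crescent you see. The equally poor unpulsed controls rule out pulse damage, and normal uptake in the remaining cells shows that delivery still works.

Go back to a swinging-bucket rotor, using a plate carrier or tube adapter that holds the membrane flat and firmly supported. Use your previous settings, matched by g rather than rpm. If you need a starting point, try 150 to 300 g for 3 to 5 minutes with gentle acceleration and braking. Load a well-dispersed suspension with no more cells than will form a monolayer, and keep the device level on the way to the pulser.

To confirm the fix, spin one unpulsed device in each rotor with the same suspension and inspect both immediately. A live stain such as calcein AM makes cells much easier to see against the pores. You should find even coverage and no crescent with the swinging bucket. Count the recovered cells too, rinsing the walls separately to account for the missing ones.

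If only the fixed-angle machine is available, a rigid, balanced wedge adapter can hold the membrane perpendicular to the force. That means nearly vertical during the spin, so the reservoir must be sealed and the adapter safe for the rotor. It is usually simpler to let the cells settle from a shallow volume for 20 to 30 minutes. Contact will be weaker, so recheck delivery, and try poly-L-lysine or fibronectin if it drops, bearing in mind that coatings make harvesting harder. Adherent cells can instead attach for a few hours or overnight.

Spinning harder or longer will only pack the crescent more tightly, and there is no reason to change the pulse settings.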